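Parts that normally support each other can look inactive when prepared apart. I've been reading about a shortened enzyme that binds its partner after separate purification but does nothing. Made together with that partner, it works, probably because it is protected from aggregation. Successful binding gives no warning that the preparation is at fault.

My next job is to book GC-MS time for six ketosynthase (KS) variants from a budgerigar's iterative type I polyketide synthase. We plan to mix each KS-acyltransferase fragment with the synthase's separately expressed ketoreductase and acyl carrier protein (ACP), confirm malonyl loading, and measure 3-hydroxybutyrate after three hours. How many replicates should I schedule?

My ACP is also prepared away from its partners, and loading could reassure me as falsely as binding does there. An excised carrier can load normally yet give no product with its own active KS, probably because it depends on being tethered. Every variant would look dead, however many replicates I ran.

Co-expression wouldn't restore a tether, so my remedy differs. I'll book a pilot with 5 µM wild-type fragment, comparing native ACP against naturally free-standing *E. coli* ACP, each at 100 µM holo protein. I'll verify loading and KS priming by mass spectrometry, then set replicate numbers from the scatter with a productive carrier. If neither works, I'll suspect the KS fragment too and try intact synthase.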